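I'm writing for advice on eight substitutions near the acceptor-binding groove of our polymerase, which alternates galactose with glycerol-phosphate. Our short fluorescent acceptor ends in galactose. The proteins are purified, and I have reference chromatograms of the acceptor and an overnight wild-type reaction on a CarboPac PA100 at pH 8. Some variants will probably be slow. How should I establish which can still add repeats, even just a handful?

The two halves of your repeat pull retention in opposite directions. Neutral galactose makes a short chain elute sooner, and glycerol-phosphate holds it longer. Despite their extra charge, chains with five added repeats can nearly coincide with the acceptor, so an unmoved peak with both donors present cannot establish inactivity. Make high-percentage PAGE your main assay.

Validate the gel first. Build short standards one transfer at a time, alternating mutants that retain only one functional transferase domain and filtering off each enzyme before the next. Check that these separate from your acceptor on 25% polyacrylamide, as you may not resolve every repeat. Inject them on your column too, since evidence for the cancellation covers only one polymer family and column type.

Then set up 25–50 nM enzyme with 50–250 µM acceptor and 5 mM of each donor, refining conditions through a wild-type time course. Resist adding extra enzyme for slow variants, because these polymerases can initiate without acceptor. Run wild-type, no-enzyme, no-acceptor and single-donor controls in parallel.

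Quench, add one volume of 2 M sucrose, and load the samples with unreacted acceptor on every gel. Capture fluorescence, then stain with Alcian blue and silver. The stain is the proven readout, although fluorescence should help you see very short chains and distinguish untagged polymer.

Call a variant active when its ladder or smear requires acceptor and differs from the acceptor and single-transfer lanes. Let the controls define those positions, because both tag and charge alter mobility.

For ambiguous variants, supply only the glycerol-phosphate donor, which your galactose end requires, and look for a later HPLC peak. An acceptor ending in glycerol-phosphate would instead take galactose and move earlier. Either shift proves just one transfer. To test polymerization by HPLC, incubate overnight with both donors in hundredfold excess and look for late-eluting material.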